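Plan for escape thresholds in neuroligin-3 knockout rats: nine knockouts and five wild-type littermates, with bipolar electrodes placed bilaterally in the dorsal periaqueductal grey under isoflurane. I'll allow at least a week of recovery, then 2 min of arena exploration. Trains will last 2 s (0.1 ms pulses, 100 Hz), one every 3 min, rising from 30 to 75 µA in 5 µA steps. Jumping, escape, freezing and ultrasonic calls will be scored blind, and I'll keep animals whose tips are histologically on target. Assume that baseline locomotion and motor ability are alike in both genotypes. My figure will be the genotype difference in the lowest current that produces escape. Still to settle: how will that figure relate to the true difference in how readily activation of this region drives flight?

The obvious reading is that a lower threshold in knockouts means that activating the dorsal periaqueductal grey drives flight more readily, and a higher one means the reverse.

That would be undone if knockouts fled from stimulation anywhere in the brain, since their threshold would then say little about this region. For that to happen, these trains would have to recruit distant escape circuitry or be alarming regardless of site. But 0.1 ms pulses at 30 to 75 µA through a bipolar electrode act locally, over roughly a few hundred micrometres, and histology will confirm where that volume sits. The target is itself a core driver of flight, so local recruitment is by far the simplest explanation for running or jumping locked to a 2 s train. Nothing here suggests that the knockout would turn weak stimulation of unrelated tissue into that response. Both genotypes also share the surgery, recovery and ascending series, motor ability is alike, and scoring is blind.

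The obvious reading holds. For thresholds within the tested range, my figure should track the true difference in direction and approximate size, subject to the 5 µA steps and the sampling error of nine rats against five. I'll report it with a confidence interval, recording any rat that never escapes as above 75 µA. A lower knockout threshold will mean that flight is more easily evoked from this region.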